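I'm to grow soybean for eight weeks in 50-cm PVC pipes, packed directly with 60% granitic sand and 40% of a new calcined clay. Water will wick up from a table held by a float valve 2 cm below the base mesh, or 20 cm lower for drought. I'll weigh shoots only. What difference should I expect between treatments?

The obvious worry is that the controls will run short between waterings, but the float valve supplies them continuously.

What bothers me more is that the build has been pared down to what the harvest needs. A part dropped as a handling aid can also affect growth, and a material picked for one property can fail on another.

Here the missing part is the sleeve used for sliding roots out. Without it, soybean in this system grows stunted and shallow-rooted, for unknown reasons. I'd normally expect that drop to cost roughly 40% of shoot mass, but with undersized controls I can't predict the gap, and I'd be calling impaired plants unstressed.

So I'll line every rooting pipe with polyethylene tubing, borders included, leaving the bottom open so the mix touches the mesh. I'll also grow soybean to maturity in this clay first, using lined pipes, because a product that wicks well can still cause necrotic spots and early death. Even then, 40% is only a rough guide, since it applies to mature plants and my clay may hold water differently, so I'll check its moisture profile at both water tables.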